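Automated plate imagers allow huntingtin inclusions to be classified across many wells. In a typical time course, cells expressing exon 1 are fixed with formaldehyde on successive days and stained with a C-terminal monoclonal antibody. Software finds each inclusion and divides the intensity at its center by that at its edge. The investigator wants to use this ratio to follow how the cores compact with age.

This ratio cannot be read directly as compaction, because an inclusion outlined by one clone may be filled by another. Before running the series, co-stain pilot wells with the C-terminal antibody and a proline-repeat antibody from another host species. Omit retrieval, include untransfected wells and test several repeat clones. Detect objects in either channel, then compare both profiles through each center. Where one antibody fills the other's ring, a general barrier to IgG is unlikely, and the result should be reported as differing epitope availability. If all clones give rings, the cause remains undetermined.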